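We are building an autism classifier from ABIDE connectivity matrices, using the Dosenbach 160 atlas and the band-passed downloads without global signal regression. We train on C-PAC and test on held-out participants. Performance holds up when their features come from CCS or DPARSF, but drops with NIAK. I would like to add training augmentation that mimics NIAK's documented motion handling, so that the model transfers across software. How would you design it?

Find out what shift the model faces before you simulate one. ABIDE's NIAK files marked as filtered contain the same series as those marked unfiltered, while C-PAC, CCS and DPARSF have a real band-pass. You are probably training on filtered signals and testing on unfiltered ones, which motion augmentation would not reproduce.

Start by confirming this in your copy. Fetch both variants for every pipeline and compute the maximum absolute difference for each participant. A zero identifies duplicates. Then examine spectra, setting the frequency axis from each site's repetition time. Strong suppression above 0.1 Hz indicates filtering, whereas weak power below 0.01 Hz could just reflect drift removal.

Next, rebuild the features. Take the verified unfiltered series from all four pipelines, apply a single 0.01–0.1 Hz filter, and transform the correlations with z = arctanh(r). For each participant and network, compare the C-PAC minus NIAK gap in the old and new features. The change is the estimated effect of the mismatch.

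Retrain on the rebuilt C-PAC features with your original participant splits, and score all four test versions. The NIAK penalty that remains is the transfer problem you actually need to solve.

Be prepared for much of it to remain. Filtering tends to shift network means by only hundredths of a z unit, although evidence beyond this release is lacking and that figure does not predict accuracy. NIAK's networks in these files are also weakly separated even with filtering matched. Calculate mean within-network minus mean between-network correlation on your fixed atlas. If it is close to zero, inspect region order and alignment, since misplaced features would defeat the classifier.

Only then choose an augmentation. Vary motion regression, scrubbing, slice timing, smoothing and registration separately, and mimic those that demonstrably contribute. Report the filtering mismatch first, with both sets of transfer scores, and repeat the check on any new release.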